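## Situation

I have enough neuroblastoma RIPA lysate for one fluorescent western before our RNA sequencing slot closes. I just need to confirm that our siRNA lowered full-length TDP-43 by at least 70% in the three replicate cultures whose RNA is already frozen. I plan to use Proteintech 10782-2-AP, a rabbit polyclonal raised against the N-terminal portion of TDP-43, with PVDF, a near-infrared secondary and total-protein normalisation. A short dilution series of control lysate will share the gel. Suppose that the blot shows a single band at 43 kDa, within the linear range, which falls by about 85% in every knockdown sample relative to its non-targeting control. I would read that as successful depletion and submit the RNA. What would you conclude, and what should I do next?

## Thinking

Your result would leave about 15% of the control signal, and your criterion allows 30%. To reverse the decision, the measurement would have to underestimate the remaining protein twofold in a replicate, so the question is whether anything here could produce an error that large.

Loading and transfer differences are usually a few tens of percent, and total-protein normalisation corrects most of that. Even an uncorrected 30% underload would only turn 15% into about 21%. Saturation of the control band would make knockdown look weaker, and you have specified that the bands fall within the linear range, which your dilution series lets you judge.

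Next comes the identity of the band. I know this antibody as a widely used TDP-43 reagent, but your own blot supplies the stronger evidence, because a single band at the expected size falls with the targeting siRNA. An unrelated protein migrating underneath would add to the residual signal and lead you to understate depletion. An N-terminal antibody might miss some C-terminal fragments or also detect shortened isoforms, but you are measuring the full-length protein, which the gel identifies by size.

RIPA can leave aggregated TDP-43 in the pellet, so in principle a band can fade through lost solubility. Here that would require the targeting siRNA to drive a substantial share of the protein into aggregates while the non-targeting control did not. Lowering its concentration should work against aggregation, and you describe no stress treatment that would favour it. TDP-43 also regulates its own transcript and can compensate for partial silencing, but any such compensation is already included in the protein level you measured.

With the same fall in all three cultures that supplied the RNA, I would conclude with high confidence that full-length TDP-43 is depleted beyond your 70% requirement. Run the blot as planned and, if it looks as you describe, submit the RNA.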